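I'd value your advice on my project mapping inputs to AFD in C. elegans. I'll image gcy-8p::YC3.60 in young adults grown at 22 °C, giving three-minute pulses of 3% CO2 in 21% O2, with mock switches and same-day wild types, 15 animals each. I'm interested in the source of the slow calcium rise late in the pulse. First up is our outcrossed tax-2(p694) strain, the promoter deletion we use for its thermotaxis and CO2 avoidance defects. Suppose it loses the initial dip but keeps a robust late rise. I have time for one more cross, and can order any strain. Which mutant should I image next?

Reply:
It would be tempting to read that result as a late rise independent of cGMP-gated channels and go straight to unc-13 or unc-31. Whether that follows depends on what p694 removes. It eliminates tax-2 expression in a subset of neurons, including AFD, BAG, ASE and the oxygen sensors, while sparing others such as AWC, ASJ and ASK. Its behavioral defects therefore don't make it a null. The spared neurons could still respond to CO2 and drive AFD, and TAX-4, which can form channels without TAX-2, remains in AFD itself.

Could the rise be an artifact instead? CO2 acidifies cells, but acid preferentially quenches the yellow partner in YC3.60, which should lower the ratio. AFD is also extremely sensitive to temperature, but your mock switches should expose thermal or flow changes from the valve, and oxygen is held constant. Neither seems a good reason to spend the cross.

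The release mutants address inputs more directly, yet each tests only one route. A rise surviving in unc-13 could depend on peptides or gap junctions, while one surviving in unc-31 could depend on fast transmission or gap junctions. With one cross, you could easily finish with a negative result and almost as many candidate sources as before.

Removing cGMP-gated signaling everywhere divides the possibilities more usefully. If the rise disappears, it points to the neurons p694 spares or to residual channel activity in AFD, although it won't distinguish those. If it persists, you can set that whole class aside and pursue other sensors or another intrinsic mechanism.

I would cross your reporter into tax-4(p678), a null for the essential subunit, and image it alongside p694 and wild type. I am fairly confident this is the most informative choice, though much less sure which way it will fall. Check baseline reporter brightness first, because gcy-8 expression can drop without channel activity, and a dim cell risks looking like a lost response.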